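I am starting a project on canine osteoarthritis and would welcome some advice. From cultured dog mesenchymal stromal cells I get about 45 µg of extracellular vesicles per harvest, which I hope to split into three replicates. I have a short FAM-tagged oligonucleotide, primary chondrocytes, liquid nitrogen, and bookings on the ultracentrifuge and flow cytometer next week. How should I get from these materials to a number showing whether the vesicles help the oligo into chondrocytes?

Put the entire loading reaction on the chondrocytes, unbound oligo included, and compare it with oligo alone at an identical final concentration. Do not pellet it first. Your replicates contain just 15 µg each, and one ultracentrifuge run can cost you practically all the signal from so little material. The vesicles probably fail to come back, though leakage may contribute. Either way, a useful carrier would appear to do nothing.

1. For each replicate, combine 15 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM. Make a matching tube without vesicles.
2. Snap-freeze the tubes in liquid nitrogen, keep them at −80 °C for 10 minutes, thaw at 25 °C, and shake for 10 minutes at 700 rpm. Do this three times in all.
3. Transfer each tube's contents to roughly 100,000 chondrocytes, bringing the volume to 250 µL with medium containing vesicle-depleted serum. Both treatments now contain 4 µM oligo. The control needs the full nanomole because most of the oligo in the vesicle tube is probably still free.
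4. Leave some wells untreated, and lipofect others to confirm that you can detect uptake.
5. Wash the cells after 4 hours and collect the cytometry data. Your number is the fluorescence with vesicles minus the fluorescence with oligo alone. Give the percentage of positive cells beside it.
6. Check loading in an extra prep by capturing it on 4 µm aldehyde/sulfate latex beads and washing at low speed. Beads given only oligo should stay dark.

The gain may be modest, in which case try a range of vesicle doses. Even a clear gain does not demonstrate encapsulation or cytosolic entry. If chondrocytes take up the naked oligo readily, you will need a larger, purified prep. The warning about spinning rests on one laboratory's experience, so test any cleanup by comparing bead fluorescence before and after it.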